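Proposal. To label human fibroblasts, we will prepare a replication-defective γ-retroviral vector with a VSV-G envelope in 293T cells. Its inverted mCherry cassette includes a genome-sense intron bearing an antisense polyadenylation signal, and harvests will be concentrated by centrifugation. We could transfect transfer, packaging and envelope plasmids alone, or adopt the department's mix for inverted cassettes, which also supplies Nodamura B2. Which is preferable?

Review. The second option carries a workaround into a design built to make it unnecessary. A workaround earns its place when its benefit exceeds its harm, and removing the original trouble can reverse that balance. B2 counters the response to double-stranded RNA, which your intron should keep from forming. With an ecotropic envelope, the combination yields less than the intron alone, conceivably because B2 binds the vector genome. You could lose yield too, although this isn't established with VSV-G.

I would choose the three plasmids and leave B2 out. Admit it only if it wins across at least three paired preparations, with empty plasmid equalizing the DNA. Should titer remain poor, inspect the backbone for competing splice sites, and consider whether spliced progeny are re-entering the producers and restoring double-stranded RNA. For the latter, test 20 nM bafilomycin A1 for three hours before the next-day medium change.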